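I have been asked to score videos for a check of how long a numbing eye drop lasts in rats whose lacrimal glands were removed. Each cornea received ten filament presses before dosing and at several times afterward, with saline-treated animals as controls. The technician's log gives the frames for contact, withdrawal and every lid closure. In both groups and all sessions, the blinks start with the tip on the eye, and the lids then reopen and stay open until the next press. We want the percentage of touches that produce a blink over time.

Can I simply count touches with a blink? That goes wrong when an eye misses the pressure but blinks as the filament lifts, as tear-deficient rat eyes can a week after surgery. Pooling those events can make a weak response look like hypersensitivity. Here, though, the log shows no new closures after withdrawal in any group or session, so every counted blink is already a response during pressure. The usual score is right. I will calculate 100 × touches with a blink / valid touches for each eye and plot both groups against time since dosing.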